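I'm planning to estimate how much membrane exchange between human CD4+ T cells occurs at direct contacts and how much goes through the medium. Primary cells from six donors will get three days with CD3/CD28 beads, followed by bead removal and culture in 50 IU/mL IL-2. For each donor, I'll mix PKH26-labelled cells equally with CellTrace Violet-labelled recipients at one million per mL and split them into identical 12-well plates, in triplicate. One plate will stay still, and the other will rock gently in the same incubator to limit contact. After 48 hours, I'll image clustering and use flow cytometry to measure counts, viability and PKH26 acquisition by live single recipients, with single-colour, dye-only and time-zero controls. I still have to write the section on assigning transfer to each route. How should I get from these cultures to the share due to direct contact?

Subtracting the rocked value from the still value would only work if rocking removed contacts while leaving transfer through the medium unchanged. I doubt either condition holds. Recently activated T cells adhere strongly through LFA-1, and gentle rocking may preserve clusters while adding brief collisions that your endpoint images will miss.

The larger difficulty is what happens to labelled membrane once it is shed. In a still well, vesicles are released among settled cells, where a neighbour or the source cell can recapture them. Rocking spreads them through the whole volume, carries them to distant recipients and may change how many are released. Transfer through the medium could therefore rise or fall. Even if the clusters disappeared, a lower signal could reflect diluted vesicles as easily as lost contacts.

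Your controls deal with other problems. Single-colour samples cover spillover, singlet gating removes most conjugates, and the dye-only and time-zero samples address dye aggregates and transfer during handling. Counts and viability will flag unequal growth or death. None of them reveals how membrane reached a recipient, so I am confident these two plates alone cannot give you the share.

Would the cells even be in the same state after two days? Clustered T cells signal to one another and share IL-2 at close range, and IL-2 in the medium may not replace that once the beads are gone. Rocking could therefore lower activation, including CD25 and ICAM-1. Less activated cells may shed and take up less membrane by either route, and subtraction would credit that whole loss to contact. Results with agitated cultures differ between labs, so you need to check this in your cells.

I would keep both plates and stain for CD25 and ICAM-1 at the split and at 48 hours, comparing intensity across all live singlets, since cells can dim while staying positive. For each donor, calculate still minus rocked, divided by still, from background-subtracted PKH26 signal, and call it the fraction of transfer sensitive to rocking. If the markers fall, report it as a combined effect of contact, mixing and activation. If they hold and clusters disperse, it is better evidence for contact, though it still includes altered vesicle delivery.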